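In surface plasmon resonance (SPR), a chip-bound commercial glutathione S-transferase (GST) preparation that shows no binding to truncated prostacyclin synthase (PTGIS) binds it after a brief pH pulse. The pulse halves the immobilized signal, as expected if each GST dimer loses one subunit. Validating a pull-down hit with intact protein alone misses this binding, whichever partner is immobilized.

The likely explanation is that PTGIS recognizes a site buried between the subunits. Alternatively, the pulse may partly unfold the remaining protein and make it sticky.

The effect isn't established beyond this pair, so check before rejecting other GSTs or stable noncovalent oligomers that pull down with a bait protein but fail SPR or biolayer interferometry. Ordinary testing is right when the candidate already binds, as the enzyme CYP2J2 does with PTGIS, when it is a monomer, or when your question concerns the assembled form.

1. Amine-couple the candidate and an unrelated dimer on neighboring channels. Try light activation and low density to favor tethering through one subunit. Record the immobilized signals.

2. Inject bait at up to 25 µM, and separately inject an unrelated protein. Avoid acidic regeneration at this stage.

3. If the bait does not bind, give both surfaces a brief pH pulse and restore running buffer. As an unvalidated starting point, try 10 mM glycine for 30–60 seconds, stepping from pH 3 toward pH 2 only as needed.

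4. Confirm that each dimer's immobilized signal halves. A singly tethered oligomer of n identical subunits should retain 1/n.

5. Reinject bait at 0.1–1 µM, which is enough to reveal PTGIS binding to GST, and go higher if needed. Inject the unrelated protein at matching concentrations.

If the signal does not fall as expected, the test is unresolved. Adjust the coupling or pulse and repeat.

If the signal falls as expected but the bait still does not bind, you have detected no direct binding. Lower the hit's priority without ruling it out, because an indirect partner or a damaged subunit would also give this result.

If either control gains comparable binding, treat the new signal as nonspecific.

If only the bait and candidate gain concentration-dependent binding, keep the hit provisionally. Then test a monomer made without the pulse, such as a monomeric mutant whose folding you have verified. If it does not bind, leave the hit unconfirmed, because the mutation could have altered the binding site. If it binds specifically, accept the monomer as a direct binding partner in vitro.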